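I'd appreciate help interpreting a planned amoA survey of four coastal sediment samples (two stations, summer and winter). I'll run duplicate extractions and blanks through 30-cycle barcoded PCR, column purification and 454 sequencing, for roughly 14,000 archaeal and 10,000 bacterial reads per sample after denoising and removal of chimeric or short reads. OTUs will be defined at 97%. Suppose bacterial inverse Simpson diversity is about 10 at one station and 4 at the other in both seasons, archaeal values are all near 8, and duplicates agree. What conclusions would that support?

Inverse Simpson diversity depends mainly on the common OTUs, so an artefact would have to rearrange your dominant sequences to turn 10 into 4. Your read depth is ample for that index, and residual 454 errors producing rare OTUs would barely move it.

I would first consider what extraction does besides releasing DNA. Clay binds DNA, and co-extracted humics inhibit PCR, so one station could supply so few templates that its diversity collapses. But that would require a handful of amplifiable molecules, and independent extractions would then disagree about which OTUs dominate. Agreement between your duplicates, with clean blanks, makes this unlikely. The purification columns select by length, but your amplicons within each assay are almost the same size and well above the cutoff, so they should be recovered alike.

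The primers and barcodes also do more than copy and label. Mismatches favour some variants, barcode tails can alter that preference, and 30 cycles can compress abundance differences. Barcode effects would have to be large and follow station in both seasons, which is improbable unless you assign tags that way. Primer bias is reproducible and could shift the absolute values, but the same primers are used at both stations, so a contrast still requires different underlying communities. It mainly limits your claim to the lineages amplified and makes direct ranking of archaea against bacteria less secure.

Your results would support higher bacterial amoA diversity at one station on both sampling dates, equivalent to about ten equally abundant OTUs against four, with no comparable station or seasonal difference in archaeal diversity. Rank-abundance curves will show how much of the bacterial contrast is due to dominance by a few types. Similar archaeal values needn't mean the same OTUs are present, so compare composition before calling that community stable. The survey would not establish abundance, nitrification activity or which environmental difference between the two stations is responsible.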